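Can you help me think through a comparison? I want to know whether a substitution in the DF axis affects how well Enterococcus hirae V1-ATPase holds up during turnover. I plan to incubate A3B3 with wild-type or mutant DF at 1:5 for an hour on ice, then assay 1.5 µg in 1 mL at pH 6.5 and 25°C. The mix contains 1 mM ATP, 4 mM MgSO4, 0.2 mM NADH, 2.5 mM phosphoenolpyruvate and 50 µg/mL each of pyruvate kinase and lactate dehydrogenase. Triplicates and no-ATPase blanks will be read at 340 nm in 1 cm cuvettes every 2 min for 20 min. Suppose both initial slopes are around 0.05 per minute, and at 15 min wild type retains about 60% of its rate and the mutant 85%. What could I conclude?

A falling slope could reflect NADH running out, so the budget matters. At 0.2 mM, NADH gives a starting absorbance of about 1.24. Allowing for the gradual slowing, wild type uses roughly 0.6 absorbance units by 15 minutes and the mutant 0.7, leaving about 100 and 90 µM. Both are well above the Michaelis constant of lactate dehydrogenase, roughly 10 to 20 µM, and the coupling enzymes are in large excess over the flux of 8 µM per minute. Moreover, the mutant consumes more NADH yet slows less, which is the opposite of what depletion would cause. ATP is regenerated, and only about 5% of the phosphoenolpyruvate is spent.

Dilution also deserves thought, because the complex is only about 4 nM in the cuvette and could lose DF despite the fivefold excess. That could contribute to the decline, as could entry into an ADP-inhibited state. However, with matched preparations, a difference in either would be a real consequence of the substitution, so this limits the mechanistic interpretation without undermining the comparison.

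The supported conclusion is that the mutant starts at about the same activity but sustains it better under these conditions, losing 15% of its rate in 15 minutes against 40% for wild type. The traces alone do not distinguish tighter DF binding from reduced inhibition or slower inactivation. Holding diluted enzyme without ATP for 15 minutes before starting the assay would show whether the loss requires turnover.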